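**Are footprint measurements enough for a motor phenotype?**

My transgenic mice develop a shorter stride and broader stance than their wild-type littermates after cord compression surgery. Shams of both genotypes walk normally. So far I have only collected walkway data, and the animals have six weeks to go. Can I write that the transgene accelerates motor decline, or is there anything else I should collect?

**Best answer:** You can't claim that yet. Mice that hurt also walk this way, so your transgenics could be more pain-sensitive and actually less weak. Start pairing the walkway with von Frey and tail flick testing in all four groups. Then let final swim speed and rotarod latency, relative to each genotype's shams, decide the motor ranking. Swimming keeps weight off tender feet. Save all rotarod work for the finish, since practice might double as physiotherapy. Losing on both tasks supports your claim, while winning despite hypersensitivity suggests a protective gait.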